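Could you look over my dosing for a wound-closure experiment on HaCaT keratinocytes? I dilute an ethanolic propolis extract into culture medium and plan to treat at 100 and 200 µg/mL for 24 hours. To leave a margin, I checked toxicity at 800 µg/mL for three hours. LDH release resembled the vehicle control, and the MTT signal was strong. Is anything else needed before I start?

Measure LDH at 100 and 200 µg/mL themselves, for 24 hours, within a twofold series from 12.5 to 800 at constant ethanol. Extracts can look harmless where they precipitate yet damage membranes four to eight times lower, despite healthy early MTT. Accept only doses below the first whose release, 100 × (treated − vehicle) / (full lysis − vehicle), exceeds 10%. Also read the absorbance of cell-free mixtures before and after brief centrifugation; a percentage loss that grows with dose indicates precipitation. Propolis may not behave this way, but your series will tell you.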